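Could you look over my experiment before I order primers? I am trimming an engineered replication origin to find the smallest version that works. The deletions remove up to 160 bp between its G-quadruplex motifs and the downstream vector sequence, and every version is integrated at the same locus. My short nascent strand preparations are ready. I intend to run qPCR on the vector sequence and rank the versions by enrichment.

Give each version primers at the same distance from its last required G-quadruplex. Deletions pull a shared amplicon towards the initiation peak, and even with long strands, moving under 200 bp can roughly double the signal.

Choose a distance D from the motif's 3′ end, perhaps 330 bp. With L bp remaining before the vector, centre the amplicon D − L into it, within about 20 bp. Calibrate each pair on that line's genomic DNA. The effect's size is poorly established, so check it by plotting several positions per version.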